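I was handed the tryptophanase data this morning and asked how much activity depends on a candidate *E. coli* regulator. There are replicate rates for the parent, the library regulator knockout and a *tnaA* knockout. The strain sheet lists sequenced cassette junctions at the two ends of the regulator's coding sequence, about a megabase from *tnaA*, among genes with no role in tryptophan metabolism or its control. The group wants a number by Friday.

Could the deletion itself have broken what I'm measuring? That happens when the replaced DNA extends into a neighboring target or its promoter, and then the mutant has to be rebuilt. Here the endpoints are already known, *tnaA* is a megabase away, and nothing nearby bears on the assay. The library strain will do.

I'll make the ordinary comparison, dividing parent minus regulator knockout by parent minus *tnaA* knockout. I'll send that fraction with its uncertainty, noting the usual assumption that background activity is the same across strains.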